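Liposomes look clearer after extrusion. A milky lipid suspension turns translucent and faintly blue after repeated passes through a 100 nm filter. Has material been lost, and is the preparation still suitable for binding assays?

Almost certainly very little has been lost, and the preparation should be fine for binding assays. This is what successful extrusion looks like. The starting suspension contains micron-sized multilamellar vesicles that scatter light strongly. Vesicles near 100 nm scatter far less, and preferentially at short wavelengths, hence the blue tint. They are also better for binding work, because they are mostly unilamellar and expose roughly half their lipid to the protein.

Some sample stays in the extruder, but losing volume does not itself change the concentration. Suspect real lipid loss only if you saw a deposit on the filter, met unusually high resistance, or extruded below the lipid transition temperature.

For quantitative work, I would do the following:

1. Make sure the sample has had 11 to 21 passes, at least 10 °C above the highest transition temperature in the mixture. An odd number leaves it in the receiving syringe, away from unfiltered material.
2. Measure the lipid concentration if you want a Kd. Use a phosphate assay in phosphate-free buffer, or the Stewart assay with matching lipid standards. If there is a fluorescent lipid, compare samples from before and after extrusion, both dissolved in detergent.
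3. Check the size by dynamic light scattering if available. A diameter around 100 to 140 nm with a polydispersity index below about 0.1 to 0.15 is typical.
4. Store the vesicles at 4 °C without freezing, ideally use them within a week, and match the osmolarity of the assay buffer. Returning cloudiness suggests aggregation or fusion.

Vesicles this small pellet poorly, so use flotation, or load them with sucrose for cosedimentation. For fluorescence assays, include a liposome-only blank at each concentration, since they still scatter. Next time, rinse the assembled extruder with buffer to check for leaks, and expel the excess so that it does not dilute your sample.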